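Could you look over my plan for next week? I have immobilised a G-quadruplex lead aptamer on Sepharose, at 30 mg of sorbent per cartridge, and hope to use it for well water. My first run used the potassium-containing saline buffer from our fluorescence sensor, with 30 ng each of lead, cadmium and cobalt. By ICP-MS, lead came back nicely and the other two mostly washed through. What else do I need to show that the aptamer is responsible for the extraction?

Change the medium first, and add a control. Potassium saline can reject cadmium and cobalt while leaving lead on unrelated DNA, so your clean separation does not yet demonstrate recognition.

1. Make a matching poly-T cartridge. A scrambled aptamer would still contain neighbouring guanines.
2. Dissolve magnesium chloride hexahydrate at 1.02 g/L (5 mM) and adjust to pH 6.0. This suppresses background retention. Use it alone, as mixed buffers can fail even with magnesium present.
3. Prepare your metals in 1 mL of it, rechecking the pH after adding acidic standards.
4. At 4 °C, give each cartridge 5 mL of medium, the sample, and a 5 mL wash. Do not shorten the wash.
5. Release the lead at room temperature using 3 × 250 µL of 1 mM EDTA (pH 6.0), with a seven-minute stop per portion.
6. Assay each metal in the flow-through, wash and eluate.

Aim for approximately 80% of the lead in the aptamer eluate and 10% in the control. If the control is much higher, wash longer or revisit the medium. Any copper in your wells will still accompany lead.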